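# Timing BRG1 degradation in neural induction

## Dosing at induction misses the crest phenotype

In dual-SMAD neural induction of H1 human embryonic stem cells, giving the degrader ACBI1 from 24 hours before induction produces NGFR-positive neural crest cells and raises the dorsal markers PAX3 and MSX1. Starting at induction (day 0) or on days 1–3 leaves these at control levels despite continued dosing, and gives at most a third as many SOX2/PAX6 double-negative cells. Although ACBI1 removes BRG1 rapidly, skipping pretreatment gives a false negative for crest and dorsal markers.

The shift requires depletion in an early window spanning the onset of induction. Why a day 0 start fails is unresolved. Residual BRG1 might act briefly, chromatin changes might lag protein loss, or pretreatment might prime the cells. Knockdown raises neuroectodermal transcripts before induction while barely affecting pluripotency factors, so normal OCT4 and NANOG cannot exclude priming. Do not conclude that BRG1 acts only after the cue.

## Pretreating and scoring crest

1. On day −1, add 0.5 µM ACBI1 or vehicle in TeSR-E8.
2. On day 0, plate 200,000 single cells/cm² on Matrigel in STEMdiff Neural Induction Medium with SMADi, 10 µM Y-27632 and compound.
3. Feed daily with induction medium, SMADi and compound until day 9.
4. Gate NGFR, SOX2 and PAX6 jointly by flow cytometry. Crest cells are an NGFR-positive, SOX2/PAX6 double-negative minority. Expect roughly a tenth of cells by day 6.

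ACBI1 also degrades SMARCA2 and PBRM1. One workable confirmation is inducible SMARCA4 (BRG1) shRNA, with 1 µg/ml doxycycline from 72 hours before induction onward. Expect a similar but not identical phenotype.

## Choosing a washout day

You can map the window by varying start and washout times separately. BRG1 recovers within 24 hours of washout. After a day −1 start, washout on day 2 gives the full crest population. Day 1 washout loses more than half of it but fully induces PAX3 and MSX1. Day 0 washout gives no crest and only partial dorsal induction.

## Deciding on pretreatment in your culture

This timing holds for one monolayer protocol. It is not established for other cell lines or targets, or for shorter pretreatments.

Compare vehicle, day −1 and day 0 starts by day 9 PAX3/MSX1 qPCR, saving day 0 RNA and lysate. If pretreatment works better, keep it and test that RNA for priming (ZIC1, SOX21, FEZF1). If both respond equally, skip pretreatment for that readout. If neither responds, confirm BRG1 loss by blot before interpreting the negative.

If you cannot run this comparison, pretreat for 24 hours and dose throughout induction.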